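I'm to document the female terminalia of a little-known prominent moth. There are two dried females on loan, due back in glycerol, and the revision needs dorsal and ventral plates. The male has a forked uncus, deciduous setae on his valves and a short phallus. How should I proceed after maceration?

If those setae pass to her, nothing may anchor them while I work. Whatever is least secure tends to vanish during preparation and then gets scored as absent. RNA–DNA hybrids at newly activated yeast genes can be missed that way, probably falling apart during extraction while a control gene still gives a signal.

My equivalent of extraction is extending the segments, and I could end up understating transfer. I can only suspect it in this family. The evidence, itself slight, comes from mimallonids, where extension can nearly empty female pouches of apparently male-derived setae.

So I'll shoot both views while she is still retracted, with no brushing or flushing first. I'll extend slowly, keep anything dislodged in separate left and right vials, compare it with the male's setae, and reshoot to see what changed.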